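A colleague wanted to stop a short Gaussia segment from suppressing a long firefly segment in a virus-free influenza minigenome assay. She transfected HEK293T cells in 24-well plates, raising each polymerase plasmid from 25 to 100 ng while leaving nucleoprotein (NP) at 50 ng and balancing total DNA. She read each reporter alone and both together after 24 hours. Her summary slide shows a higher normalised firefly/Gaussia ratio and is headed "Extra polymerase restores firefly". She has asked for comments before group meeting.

The heading claims more light, but the slide shows only balance. Her ratio is R = (F together / G together) / (F alone / G alone), with F for firefly and G for Gaussia. If firefly alone falls further than firefly in the mixed wells, R can rise while both get dimmer. Raising polymerase without NP can do exactly this, possibly because long templates suffer most when NP becomes relatively scarce, although that mechanism is unproven.

She should first divide each of the four raw readings by its counterpart at 25 ng. The word "restores" is justified only if raw firefly increased in the mixed wells. She should also check whether firefly is near background, which would make R unreliable.

Next she should test 100 ng of each polymerase plasmid with 200 ng of NP, preserving her original proportions. Baseline, NP-only and polymerase-only increases belong on the same plate, with equal total DNA and the reporters run separately and together. The joint increase is the likeliest to rescue firefly. She should report its raw fold change and R separately.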